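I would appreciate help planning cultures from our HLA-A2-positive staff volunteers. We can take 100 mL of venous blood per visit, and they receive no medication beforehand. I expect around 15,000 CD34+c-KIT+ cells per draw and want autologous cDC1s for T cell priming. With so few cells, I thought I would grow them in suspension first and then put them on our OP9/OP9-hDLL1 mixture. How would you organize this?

Put them on feeders the day you sort, and obtain human bone marrow mesenchymal stromal cells (MSCs) beforehand. Progenitors from unmobilized adults may gain nothing from suspension culture. Using MSCs in place of plain OP9 can give about tenfold more live cells, near 100-fold expansion overall, and enrich for cDC1-like cells.

On day −1, irradiate MSCs (16 Gy) and OP9-hDLL1 (30 Gy). Combine 2,250 and 750, respectively, in each of 15 round-bottom wells of a 96-well plate. Use IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

On day 0, remove unattached feeders and distribute 1,000 CD3−CD19−CD34+c-KIT+ cells per well. Include 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Exchange half, cytokines included, every six to seven days.

Between days 14 and 21, sort XCR1+CLEC9A+ cells, which will be only a subset. CD141 alone would also capture monocytic cells.

This rests on few donors, and some labs succeed without MSCs, so test both stromas on your first draw.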